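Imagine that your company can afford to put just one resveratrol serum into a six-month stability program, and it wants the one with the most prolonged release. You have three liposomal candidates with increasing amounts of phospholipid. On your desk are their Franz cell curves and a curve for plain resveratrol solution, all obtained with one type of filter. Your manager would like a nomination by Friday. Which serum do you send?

You cannot choose yet, because the slowest serum might simply interact most with that filter. Does trailing far behind the solution prove prolonged release? No, the filter can manufacture that difference. Even a second filter agreeing on the solution settles nothing.

So rerun every serum, particularly the fattiest, on two materials with matching pores. Compare the slopes against root time, compare the lags, and extract the used filters to measure trapped resveratrol. Discard a material that slows, delays and traps more. Nominate your serum using one with little delay or trapping across all three.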